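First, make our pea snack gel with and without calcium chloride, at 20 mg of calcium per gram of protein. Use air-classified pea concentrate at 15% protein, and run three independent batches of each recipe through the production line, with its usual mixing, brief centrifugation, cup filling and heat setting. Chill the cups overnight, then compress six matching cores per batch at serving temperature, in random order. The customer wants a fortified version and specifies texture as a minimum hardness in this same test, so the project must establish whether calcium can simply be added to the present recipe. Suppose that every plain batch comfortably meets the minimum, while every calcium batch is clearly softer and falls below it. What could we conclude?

At 15% protein, the dose is about 3 grams of calcium per kilogram, or roughly 75 millimolar. That is ample to aggregate pea globulins, bind phytate and lower the pH, so softening is chemically plausible. It could reflect a coarser protein network or simply the shift in acidity. Either would be a consequence of adding calcium chloride to this recipe, however, and the customer's minimum applies whichever is responsible.

The centrifugation offers another route to the same result. Calcium-aggregated protein could sediment, leaving less protein in the cups and hence a weaker gel. This would matter for a claim that calcium weakens pea gels at equal protein content. Here the centrifuge is part of the usual production line, so any such loss would also occur in the fortified product. The same holds for effects involving the starch and fibre in an air-classified concentrate, since that is the ingredient actually being used.

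Chance or uneven testing could also make one recipe appear softer. The six cores are subsamples, so the real replication is three batches per recipe. That is modest, but the batches are independent, and every plain batch passes comfortably while every calcium batch clearly fails. Matching cores, common chilling and random test order leave little room for a systematic measurement difference, and the passing plain batches show that the ingredients and line can deliver the required texture.

Compression hardness might miss qualities that matter in the mouth, but the customer has defined acceptance by this very test. There is therefore no gap between what is measured and what has to be met.

The supposed result would support, with high confidence, the conclusion that calcium chloride at this dose cannot simply be added to the present recipe and process while meeting the hardness specification. It would leave the mechanism open, along with the prospects for other salts or a reformulated product. The trial answers the question being asked and should go ahead as planned.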